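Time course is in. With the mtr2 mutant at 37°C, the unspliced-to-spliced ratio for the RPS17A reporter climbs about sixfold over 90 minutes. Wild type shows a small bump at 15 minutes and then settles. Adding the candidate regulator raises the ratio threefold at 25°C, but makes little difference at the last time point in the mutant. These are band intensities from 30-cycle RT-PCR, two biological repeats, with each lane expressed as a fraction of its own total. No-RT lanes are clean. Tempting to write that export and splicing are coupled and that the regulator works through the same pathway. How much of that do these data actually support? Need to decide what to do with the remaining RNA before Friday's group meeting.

The data support a shift in the ratio, but neither claim yet. Heat and nuclear exosome decay of retained RNA can deplete spliced mRNA, raising the ratio without any splicing defect, and lane fractions hide which species changed. Thirty cycles may also be saturating, and the regulator's small late effect could simply mean little spliced RNA is left to repress.

I'd spend the RNA on random-primed RT-qPCR, measuring unspliced and spliced reporter separately against SCR1, with dilution curves. Prioritise 0, 15 and 90 minutes, with and without regulator, and keep an aliquot for a Northern. If only spliced RNA falls, depletion explains it. If precursor rises, impaired splicing and precursor stabilisation both remain possible.

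For Friday, say that both perturbations raise the ratio in two preliminary repeats, and propose a third with earlier sampling. If spliced RNA collapses even without regulator, add mtr2 rrp6Δ to weaken the exosome. Rescue is not assured, so check that the empty-vector signal recovers before judging repression.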